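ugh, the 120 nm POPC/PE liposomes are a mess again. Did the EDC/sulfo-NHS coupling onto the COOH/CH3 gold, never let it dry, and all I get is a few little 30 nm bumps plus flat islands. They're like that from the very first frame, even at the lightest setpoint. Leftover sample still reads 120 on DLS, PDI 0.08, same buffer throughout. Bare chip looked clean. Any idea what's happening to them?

They're most likely bursting as they land. The islands would be spread lipid, and the bumps flattened survivors or resealed fragments, so no volume correction will recover the original size. Good DLS clears the stock, and damage in the first gentle frame argues against the tip.

My first suspect is the methyl thiol, because hydrophobic surfaces pull liposomes open. Next is too many PE links dragging a soft membrane flat. Measure the island heights: about 2 nm suggests a monolayer on hydrophobic regions, while 4 to 5 nm suggests collapsed bilayer. A chip with no EDC is a useful check too, since islands there mean the surface alone is enough.

If you don't need gold, try mica coated with 0.01% poly-L-lysine, then 0.2% glutaraldehyde, for 30 minutes each, rinsing with PBS after both. It should anchor the PE amines and can keep vesicles taller than your current surface. Protein-free liposomes may still burst on it, so check sizes against your DLS.

To stay on gold, swap the methyl thiol for a hydroxyl or, better, oligo(ethylene glycol) thiol, with about 5 to 10% carboxyl thiol. Keep PE to a few mol%, couple at around 0.1 mg/mL lipid for 30 minutes in amine-free buffer at pH 7.4, and quench with ethanolamine at matched osmolarity. If your experiment allows, 30 to 40 mol% cholesterol will toughen them considerably. Image near 100 pN, and expect even intact ones to sit below 120 nm.

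If they still burst, use about 1% biotin-PEG lipid and tether them through streptavidin on a passivated surface. DPPC liposomes make a handy positive control, as they're rigid at room temperature and much likelier to survive.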